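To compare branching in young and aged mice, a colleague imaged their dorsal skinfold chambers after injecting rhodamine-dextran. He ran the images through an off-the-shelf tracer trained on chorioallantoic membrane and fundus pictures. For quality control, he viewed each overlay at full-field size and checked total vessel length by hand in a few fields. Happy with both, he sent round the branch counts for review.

Neither check validates branching. This tracer can render one thick vessel as a tangle and count forks repeatedly, inflating counts up to roughly tenfold while adding little length. That magnitude is poorly established, so he should measure his own error.

Using a fixed capillary rule, he should mark junctions on raw regions containing the thickest vessels, then enlarge their overlays. Loops within a lumen and repeated markers are false. He should compare automated/manual ratios between ages, and count manually or retrain if false junctions are common or differ with age.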